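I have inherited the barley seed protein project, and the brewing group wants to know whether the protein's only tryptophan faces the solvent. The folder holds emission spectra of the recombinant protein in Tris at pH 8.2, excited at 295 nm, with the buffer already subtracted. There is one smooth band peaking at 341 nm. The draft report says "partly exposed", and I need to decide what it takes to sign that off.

First I will replace the tryptophan with phenylalanine and record that variant at identical concentration, pH and settings. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. Our band could therefore be a buried tryptophan plus tyrosinate, which no buffer blank removes. If the variant is essentially dark, I can interpret the peak normally. If it emits, I will incorporate 7-azatryptophan at the site, excite at 310 nm and read near 380 nm, checking that unlabelled protein gives no band and labelled protein still functions.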